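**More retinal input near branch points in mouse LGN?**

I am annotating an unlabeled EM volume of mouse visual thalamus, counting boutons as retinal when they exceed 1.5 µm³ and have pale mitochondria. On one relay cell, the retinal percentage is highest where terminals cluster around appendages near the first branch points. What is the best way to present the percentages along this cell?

**Accepted answer:** Check who owns those clustered terminals before plotting anything. Such clusters often contain triads, in which a retinal bouton contacts both the relay dendrite and an interneuron's dendritic terminal (an F2 bouton) that contacts the same dendrite. F2 boutons can pass both of your criteria, so they could account for part of your peak.

Remove the volume cutoff, because it discards small retinal boutons. Then page through every bouton with pale or ambiguous mitochondria, looking for incoming synapses. One that is both presynaptic and postsynaptic is F2. Follow the others to their source. A dendrite with release sites points to an interneuron, an axon with pale mitochondria throughout supports a retinal call, and anything untraceable stays unresolved.

For each branch order, plot the putative retinal fraction from R/N to (R+U)/N, where R passed, U are unresolved and N includes every bouton, even those without mitochondria. Note the dendrite type and how many pale boutons you reclassified.

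Experience differs among labs, so blindly rate mitochondria in your own confirmed interneuron terminals to see whether they look pale.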